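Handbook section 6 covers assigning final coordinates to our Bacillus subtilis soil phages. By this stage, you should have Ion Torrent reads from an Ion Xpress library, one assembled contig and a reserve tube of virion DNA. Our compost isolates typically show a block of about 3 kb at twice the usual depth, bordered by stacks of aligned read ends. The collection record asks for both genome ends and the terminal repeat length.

Most people would first copy the stack positions into the record. However, missing terminal DNA moves stacks and coverage steps inward together, even in replicates. One end may be right and the other about 75 bp short.

1. Verify that reads join the contig ends, because collapsed repeats usually assemble as circles.
2. Locate the boundaries by dividing mean depth in the following 100 bp by that in the preceding 100 bp. Require a peak above 1.8, then a trough below 1/1.8, each with one window above 1.8 times mean genome depth.
3. Select the tallest read-edge stack near each boundary to guide primer placement.
4. Sanger-sequence virion DNA outward from primers 150–250 bp inside both candidates, reading well past them. This bypasses the library.
5. Record the base before the untemplated A where the signal halves, since one repeat copy ends there. Recalculate the length.
6. Until then, enter "approximate" for both ends and "likely minimum" for the length. Evidence for the 75 bp figure is thin, so it is neither a correction nor a limit.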